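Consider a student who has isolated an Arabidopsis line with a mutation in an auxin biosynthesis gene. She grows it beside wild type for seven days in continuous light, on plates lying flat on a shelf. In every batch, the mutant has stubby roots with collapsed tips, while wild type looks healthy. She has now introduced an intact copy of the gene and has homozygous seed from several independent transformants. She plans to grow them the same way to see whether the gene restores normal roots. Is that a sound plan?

Her mutant already has collapsed root tips under the conditions she intends to use. That gives her what a rescue experiment needs, which is a clear and repeatable defect to correct.

Recall when growth conditions get us into trouble. A mild auxin biosynthesis mutant such as wei8 can have roughly normal root length after a week on flat plates in the light. A working transgene and a useless one would then give much the same picture. For such a line, we would stand the plates vertically for three days of darkness and four of continuous light to bring out the defect. Here nothing is hidden, so she has no reason to change.

She should go ahead, sowing wild type, the untransformed mutant and the transformants together on replicate plates. On day seven, she measures root length and examines the tips. If independent transformants resemble wild type while the mutant stays stunted, she can conclude that the gene complements the defect. Her figure legend should state the orientation and lighting, as always.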